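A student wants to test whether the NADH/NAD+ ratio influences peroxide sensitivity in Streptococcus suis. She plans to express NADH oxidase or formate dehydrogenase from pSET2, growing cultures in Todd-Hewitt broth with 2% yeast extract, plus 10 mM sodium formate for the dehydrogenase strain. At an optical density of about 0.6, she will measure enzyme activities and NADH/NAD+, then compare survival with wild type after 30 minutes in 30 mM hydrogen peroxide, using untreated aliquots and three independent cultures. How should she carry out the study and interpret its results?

Let's imagine that the enzymes are active, the ratios shift and survival changes, but our explanation is wrong. Untreated aliquots correct for starting numbers, so what could they miss? The plasmid or formate might slow growth and thereby change tolerance.

We would need an appreciable physiological change for that. Formate is a normal streptococcal fermentation product, and near neutral pH, 10 mM gives only roughly 10 µM of the membrane-permeant acid. Plasmid burden is probably modest, and we harvest at matched density. Both engineered strains also carry pSET2, so its burden would not readily explain opposite survival changes.

We should also remember that NADH oxidase consumes oxygen, which could affect survival independently of the ratio. That limits what the oxidase strain shows alone, and makes the dehydrogenase strain valuable.

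So we can go ahead, recording growth and including empty vector with and without formate as simple confirmation. We keep aeration matched, quench nucleotide samples rapidly, challenge washed cells in the same medium, and stop with catalase before plating. If the oxidase lowers the ratio and improves survival while the dehydrogenase does the reverse, we have good evidence that a higher ratio sensitises cells. If the ratios shift without survival changing, we have evidence against an effect over that range. If the ratios do not shift, we have not tested the idea.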